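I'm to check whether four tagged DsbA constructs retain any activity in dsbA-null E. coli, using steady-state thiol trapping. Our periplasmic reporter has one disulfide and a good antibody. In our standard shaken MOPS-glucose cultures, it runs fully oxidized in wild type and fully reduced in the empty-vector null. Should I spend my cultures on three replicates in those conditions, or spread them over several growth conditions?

I'd be crediting a component with an outcome without watching how it arose. That goes wrong with nuclear lamins, whose lipid anchor can put them in the right place even when assembly is faulty. It can go wrong with DsbA too, since some substrates oxidize without it in aerated cultures, and a dead construct could then look active.

For that to happen, however, a second route must oxidize this particular reporter at an appreciable rate. Ours stays fully reduced without DsbA in the very strain, medium and aeration that I'll use. There is no effective bypass to suppress.

I'll run three independent shaken cultures per construct, with the usual wild-type and empty-vector controls, and acid-trap at matched density. Reproducible oxidation above the empty vector will mean that the construct retains activity.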